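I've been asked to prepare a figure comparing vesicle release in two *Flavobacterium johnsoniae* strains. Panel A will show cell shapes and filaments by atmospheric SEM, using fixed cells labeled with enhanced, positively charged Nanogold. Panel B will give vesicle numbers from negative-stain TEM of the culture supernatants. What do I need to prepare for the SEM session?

Gold alone leaves this bacterium's released vesicles indistinct, so if I were counting them in the SEM fields, I would follow it with the full modified NCMIR counterstain. But my numbers will come from TEM grids, which don't depend on gold labeling. Panel A only needs outlines and filaments, and gold shows those clearly. An overnight heavy-metal stain would add nothing this figure requires. I'll fix as usual, label with 6 µM Nanogold for 20 minutes, enhance for 10 minutes, and image in glucose solution.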